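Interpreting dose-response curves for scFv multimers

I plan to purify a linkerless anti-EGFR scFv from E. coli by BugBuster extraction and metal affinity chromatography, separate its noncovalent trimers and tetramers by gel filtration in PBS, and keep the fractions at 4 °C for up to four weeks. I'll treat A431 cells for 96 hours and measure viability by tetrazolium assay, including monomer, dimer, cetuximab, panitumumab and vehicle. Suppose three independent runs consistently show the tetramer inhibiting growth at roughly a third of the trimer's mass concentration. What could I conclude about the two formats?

At roughly 26 kDa per chain, the trimer is about 78 kDa and the tetramer about 104 kDa. Equal masses contain equal numbers of potential binding sites, so a third of the mass means a third of the sites and a quarter of the molecules.

Interconversion during storage deserves consideration because the assemblies are noncovalent. However, rearrangement requires several interlocked VH–VL interfaces to open, which is generally slow at 4 °C. Exchange towards a common mixture would also shrink the difference, as would overlap between gel filtration peaks. Creating a threefold gap would require something like selective loss of two thirds of the active trimer, consistently across runs. That is unlikely, and analytical gel filtration of an aged aliquot would readily check it.

Receptor-mediated depletion is another possibility. Roughly 5,000 A431 cells with two million receptors each in 100 μl provide about 0.2 nM receptor. Even allowing for growth and turnover, this matters mainly at low nanomolar doses or below, where it would tend to compress potency differences.

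The supported conclusion is that the tetramer is about three times as potent by mass, or four times per molecule, in this A431 viability assay. Greater avidity or receptor clustering is a plausible explanation, although the curves establish neither the mechanism nor a greater maximal effect.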